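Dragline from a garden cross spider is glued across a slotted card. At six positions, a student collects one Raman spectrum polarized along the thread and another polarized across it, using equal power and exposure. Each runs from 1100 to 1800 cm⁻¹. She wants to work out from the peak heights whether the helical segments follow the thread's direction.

Start with one band and define its contrast as P = (I∥ − I⊥)/(I∥ + I⊥). Overlapping intensities add, so if α-helices supply a fraction f of the summed intensity and 3₁-helices the remainder, P = fP(α) + (1 − f)P(3₁).

Inserting approximate theoretical values for perfectly axial helices gives two relations.

P(amide I) = 0.71f − 0.73(1 − f)

P(amide III) = −0.53f + 0.89(1 − f)

The first vanishes near f = 0.5, so perfect alignment can read as randomness. The second is then about +0.2, assuming similar shares in both bands, and vanishes only near f = 0.63. Random helices give zero everywhere. Distinguishing the cases therefore requires several bands.

1. To obtain comparable heights, fit each pair jointly over 1150–1750 cm⁻¹ without rescaling, using Gaussian–Lorentzian profiles with tied centers, widths and shapes.
2. Separate helical 1658 cm⁻¹ from coil at 1640, sheet at 1671, and turns at 1684 and 1698 cm⁻¹.
3. Extract the deciding bands, 1266 and 1241 cm⁻¹ among about six amide III components, and 1416 cm⁻¹ alongside its neighbors.
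4. Compute P. Estimate its spread from the six positions and about 15 restarts, with initial centers and widths moved ±5 cm⁻¹ and heights 10%. Verify that neighboring widths do not control the 1266 cm⁻¹ result.
5. Require near-zero coil contrast and similar magnitudes among sheet bands, negative in amide I.

Vanishing amide I contrast with polarized 1266 and 1416 cm⁻¹ bands implies orientation, probably of both types. Opposite amide I and III signs identify the dominant axial type through the equations. Only tightly bounded zeros in all helical bands support randomness. Other outcomes decide nothing, including contrast solely at 1241 cm⁻¹, which sheets share.

Trust signs above magnitudes, since composition and alignment cannot be solved independently. The argument assumes symmetry about the thread and can miss certain tilts. Experimental support is narrow, so seek corroboration from polarized infrared near 1265 cm⁻¹.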